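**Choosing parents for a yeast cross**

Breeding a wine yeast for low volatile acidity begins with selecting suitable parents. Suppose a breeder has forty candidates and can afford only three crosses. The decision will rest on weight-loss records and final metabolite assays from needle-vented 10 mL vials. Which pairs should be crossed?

First secure measurements from unshaken 5 mL fermentations, the most repeatable format tested. Then pair the lowest acetic acid producers that finish dry.

Ranking shaken cultures risks choosing the wrong parents, because replicates diverge and acidity shifts. With 5 mL, shaking typically depresses acetic acid. With 3 mL, it raises acetic acid and acetaldehyde far beyond the range of wine, even when mean CO2 release tracks larger shaken vessels.

Reports from different laboratories conflict, so confirm the format beforehand by comparing coefficients of variation for four candidates, with six vials per condition each.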